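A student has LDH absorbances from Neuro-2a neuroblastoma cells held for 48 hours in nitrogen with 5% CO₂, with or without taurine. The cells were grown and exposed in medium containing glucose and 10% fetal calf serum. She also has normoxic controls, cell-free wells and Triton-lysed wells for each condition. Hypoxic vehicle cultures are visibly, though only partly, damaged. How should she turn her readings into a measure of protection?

Dividing raw absorbances would wrongly count background as death. Each reading equals background B plus the released fraction f of total cellular signal T, so S = B + fT. Lysis gives M = B + T. Therefore, percent release is 100 × (S − B)/(M − B).

Serum withdrawal can shrink f itself, apparently by saving ATP spent on translation. That finding comes from one line and is not universal, so pilot any medium change. Here, serum stayed and injury occurred. She can compare taurine with vehicle normally, against their normoxic baselines.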